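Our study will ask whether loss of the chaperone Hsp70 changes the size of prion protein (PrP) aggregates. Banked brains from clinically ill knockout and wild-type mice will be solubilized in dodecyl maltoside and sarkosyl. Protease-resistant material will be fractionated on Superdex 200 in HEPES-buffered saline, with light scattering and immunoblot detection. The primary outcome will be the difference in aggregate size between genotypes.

Size will be assessed by sedimentation, because some late-disease mouse prions elute like small proteins in detergent-free buffer despite being large multimers. Since laboratories report differing behavior, we will check both genotypes, running loads and column peaks on 4–48% iodixanol gradients (200,000 × g, 1 h, 4 °C) beside 15–665 kDa standards. Scattering peaks reproduced by a matched detergent-only injection will not be assigned to PrP, as micelles can dominate that signal. We will conclude that chaperone loss alters the aggregates' size only if the gradient profiles support it.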